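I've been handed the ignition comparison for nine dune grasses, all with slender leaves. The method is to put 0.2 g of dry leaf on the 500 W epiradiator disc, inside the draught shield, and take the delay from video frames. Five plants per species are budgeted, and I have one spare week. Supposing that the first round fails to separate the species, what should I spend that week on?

Anyone would ask about my reflexes with a stopwatch, but reading times from video takes those out of it. What bothers me is the pairing of a fierce stimulus with something that responds very readily. Push a process hard enough and all its versions finish practically at the starting signal. Repeating the measurement then just gives a better estimate of how long it takes to set a sample down.

In my case, slender leaves have little bulk to warm, and the disc delivers heat straight into them. They could all be alight before my forceps are clear. The species would look more alike than they are, and I could waste the week on extra plants, or write off a trait that really varies.

So I'll look at the raw delays, and if they are piled up near zero, I'll weaken the heating before changing anything else. Fine grasses can flame instantly on a 500 W disc, whereas they take about 1–4 s on mesh 1 cm above it, at 370–400 °C.

I'll mount 2-mm wire mesh there and check it, empty, with a thermocouple. Then I'll run 0.2 g of 2-cm pieces from my thinnest and thickest species. Immediate flame means that the mesh goes up, and mere smouldering means that it comes down. When both flame after an easily counted run of frames, I'll clamp it, use the pilot variance to choose the number of plants, and rerun all nine.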